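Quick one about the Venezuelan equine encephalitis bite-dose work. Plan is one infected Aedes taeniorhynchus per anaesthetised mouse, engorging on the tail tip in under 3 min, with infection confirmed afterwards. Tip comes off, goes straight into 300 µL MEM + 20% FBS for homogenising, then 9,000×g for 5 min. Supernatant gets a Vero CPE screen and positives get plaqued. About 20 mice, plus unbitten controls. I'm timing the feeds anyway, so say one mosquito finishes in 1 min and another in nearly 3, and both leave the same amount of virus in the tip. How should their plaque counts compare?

Let's begin with what makes a plaque: an infectious particle that reaches the supernatant. With no virus deposited, we should see none, and the unbitten tips check whether tissue toxicity mimics CPE. New virus cannot inflate either count, because replication takes hours.

What could hide virus is binding to tissue that we pellet, or entry and uncoating in mouse cells. Some loss is likely, but only the difference between the two tips matters here. Both undergo the same processing, and the slower feed adds at most about two minutes. To halve its count, we would need irreversible loss with a half-life of roughly two minutes. Attachment can begin that quickly, but entry and uncoating of much of the inoculum generally take longer, particularly in a cool tail tip, and homogenising should release some loosely bound virus. Drainage away from the site doesn't enter this comparison, since we have specified equal amounts left in the tips.

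So we should expect about the same plaque count from both, within ordinary counting and recovery scatter, with no correction for feeding time. Each count measures recoverable infectious virus in the tip.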